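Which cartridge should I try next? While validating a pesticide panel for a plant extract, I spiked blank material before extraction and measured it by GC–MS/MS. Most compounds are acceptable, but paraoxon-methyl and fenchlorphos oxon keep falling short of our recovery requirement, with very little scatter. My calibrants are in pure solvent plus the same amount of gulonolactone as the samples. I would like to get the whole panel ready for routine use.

Before buying cartridges, spike some blank extract after cleanup. Your oxons may be reaching the vial and simply responding weakly. In herbal matrices this pair can read about twofold low, contrary to the enhancement people expect. Matching the gulonolactone does not prevent it, and the mixture of protectant and matrix may even produce it. That explanation is tentative, but you can test it.

Measure background-subtracted responses for solvent standards (A), post-cleanup spikes (B) and pre-extraction spikes (C). Use equivalent concentrations on either side of your limit, three replicates each, with the protectant present and absent. Only a low C/B justifies changing the preparation. If B/A is low with gulonolactone and recovers without it, give these oxons a separate protectant-free run. Otherwise, try matrix-matched calibrants or standard addition.

Avoid dropping the additive across the board without revalidating every compound, since profenofos, δ-HCH and some pyrethroids can benefit from it.

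Consider both oxons unquantifiable until fresh spikes at the limit give 70–120% recovery with RSD up to 20%. In the meantime, hold for requantification any lot where either reads above roughly half its limit.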